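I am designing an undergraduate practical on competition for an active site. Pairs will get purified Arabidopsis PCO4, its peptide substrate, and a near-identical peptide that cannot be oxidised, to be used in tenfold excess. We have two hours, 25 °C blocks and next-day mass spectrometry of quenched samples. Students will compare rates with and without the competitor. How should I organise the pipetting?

With two ligands and one enzyme, your handout has to decide whether the inert ligand gets time alone with the protein. Textbook competition assumes that an enzyme is unchanged once a competitor leaves. If it relaxes slowly, the order of mixing becomes part of the result.

PCO4 probably breaks that assumption by staying in a more active shape. A few minutes with an unreactive mimic can multiply its subsequent rate several times, even if that mimic otherwise inhibits. Students who follow the habit of adding substrate last could conclude that competitors accelerate enzymes, and their competitor-free tubes would offer no explanation.

Have them deliver both peptides together. Tube A holds 0.2 µM enzyme, 40 µM Fe(II) and 2 mM ascorbate. Tube B holds 40 µM substrate, 10 mM TCEP and either 400 µM competitor or vehicle, with both tubes at pH 8. They warm these separately for six minutes, mix equal volumes, and quench samples in formic acid every half minute for two minutes. Rehearse this yourself, because many mimics inhibit weakly even then. If time allows, offer a separately labelled experiment with the competitor in tube A, giving each arrangement its own vehicle and unrelated-peptide controls.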